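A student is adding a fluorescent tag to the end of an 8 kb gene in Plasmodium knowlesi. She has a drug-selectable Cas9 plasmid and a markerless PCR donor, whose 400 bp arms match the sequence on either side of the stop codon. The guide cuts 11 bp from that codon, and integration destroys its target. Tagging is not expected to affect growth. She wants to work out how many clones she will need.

Keep the 400 bp arms and plan to screen about six clones. That number follows from how survivors arise.

Plasmodium lacks canonical end joining, so a cut parasite generally repairs from the donor or dies. If R parasites repair and E escape cutting, and both grow equally, the edited fraction is p = R/(R + E).

When arms lie kilobases from the cut, repair becomes rarer, and arms of at least 800 bp are needed to recover much of the loss. Here the gap is only 11 bp, and the gene's length does not enter the calculation. Expect roughly three quarters of survivors to be edited, with little gain from longer arms.

The chance that n independent clones are all unedited is (1 − p)^n. Holding this to 5% gives n ≥ ln(0.05)/ln(1 − p). At p = 0.75, this rounds up to three, so six allows spares.

Guides and loci vary, so measure p after recovery and recalculate. Confirm both junctions and absence of the untagged allele in each clone kept.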